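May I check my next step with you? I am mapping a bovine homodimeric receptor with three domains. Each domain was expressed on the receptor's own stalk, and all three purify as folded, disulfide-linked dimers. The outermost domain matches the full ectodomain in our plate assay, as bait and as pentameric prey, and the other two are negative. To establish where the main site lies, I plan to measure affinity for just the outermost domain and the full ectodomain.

Your plan is sound. Plate negatives need a second look when splitting a homodimer may have broken its pairing and hidden the binding domain. Your fragments all remain dimers on their native stalk, and one already accounts for the binding. Confirm that one by surface plasmon resonance, capturing it and the full ectodomain at matched molar levels against a tag-only reference. Use freshly gel-filtered monomeric partner at around 0.1 to 10 times the intact KD. Specific, saturable binding with similar affinities will place the main site in the outermost domain.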